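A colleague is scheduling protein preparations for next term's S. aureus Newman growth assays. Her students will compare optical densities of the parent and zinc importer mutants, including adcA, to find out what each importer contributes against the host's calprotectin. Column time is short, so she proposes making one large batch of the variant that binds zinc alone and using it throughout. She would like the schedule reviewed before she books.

Purify wild-type calprotectin first, in enough quantity for mutant and parent dose series all term. Conclusions about the host's protein need that reagent. With only the planned batch, students would see the Newman adcA mutant underperform its parent and never learn that the difference is undetectable with wild-type protein in the same assay.

The variant leaves other metals available, so its results must be written up as a separate condition. It is still useful for asking which metal matters. Book the column for wild-type, and give the variant any remaining slot.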